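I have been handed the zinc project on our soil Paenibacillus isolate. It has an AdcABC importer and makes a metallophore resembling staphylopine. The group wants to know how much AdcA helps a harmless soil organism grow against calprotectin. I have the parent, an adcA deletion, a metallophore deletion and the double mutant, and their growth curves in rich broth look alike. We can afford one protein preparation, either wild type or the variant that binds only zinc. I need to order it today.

The variant tempts me because this is a zinc question. But what happens to the manganese and ferrous iron that its disabled site would have held? They stay available, and they may hinder zinc uptake through the metallophore. The cells would then lean on AdcA, and I could record a defect that native calprotectin never causes. Half the zinc capacity does not guarantee a gentler test. I will order wild type.

I will keep background metals fixed and skip any large manganese supplement, which could bring the same trouble back. My doses should run from no inhibition of the parent to strong inhibition. After subtracting blanks, I will calculate R for each strain as optical density with protein divided by optical density without. The defect at each dose is 1 − R(mutant)/R(parent).

If that is near zero, I will check the other mutants. A double mutant growing worse than either single would show overlapping functions.

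The interference is inferred from Staphylococcus aureus and may not apply here. Comparing both single-site variants at equal concentration could test that later.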